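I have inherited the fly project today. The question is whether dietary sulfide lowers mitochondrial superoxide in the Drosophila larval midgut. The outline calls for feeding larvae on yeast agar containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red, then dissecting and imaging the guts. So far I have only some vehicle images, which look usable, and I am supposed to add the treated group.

What bothers me is that both reagents would sit in the same food. At those concentrations, GYY4137 can quench MitoSOX on worm plates, and a reaction in agar would not depend on who eats it. I could get dark guts simply by feeding spoiled probe. The evidence is slight and may not transfer to fly food, so I need my own check.

I'll incubate food without larvae in four versions: vehicle, donor, vehicle with dye, and donor with dye. After comparing color and fluorescence, I'll repeat the set in buffer with xanthine and xanthine oxidase, since the dye is faint until oxidized. Retained signal is (donor with dye − donor) / (vehicle with dye − vehicle). Falling below one beyond replicate noise means interference.

For the animals, I'll pilot feeding the donor alone, washing, and then staining both groups identically without donor. Controls given a brief donor exposure before washing will check surface carryover, though not swallowed compound. I'll believe a decrease only after checking membrane potential and a genetically encoded mitochondrial redox sensor.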